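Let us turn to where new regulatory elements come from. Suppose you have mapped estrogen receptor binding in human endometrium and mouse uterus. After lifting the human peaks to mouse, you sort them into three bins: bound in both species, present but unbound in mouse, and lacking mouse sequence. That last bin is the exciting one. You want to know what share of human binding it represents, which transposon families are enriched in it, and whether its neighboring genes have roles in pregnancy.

All three answers depend on which peaks belong in that bin. At present it also holds orthologous sequence that one set of chains overlooked. Those peaks inflate its size and can blur its enrichments, however permissively you ran liftOver.

So rebuild the bin first. Keep everything liftOver places at minMatch 0.1. Next, on the same assemblies, put every peak through a multispecies alignment made independently of those chains, such as EPO, and keep anything with even one base aligned to a mouse base. Only peaks that fail twice stay in the third bin. Move the rescued ones into the first or second, according to whether they overlap mouse binding.

Why should this help if both sources map equally many peaks? They anchor and filter differently, so they lose different ones. Your bin might shrink by half, although the evidence for that proportion is slim and you must measure it yourself. Inspect gene order around some rescues, run your enrichments, and rerun them demanding more aligned bases. Even then, describe these peaks as unaligned by either method, since two failures do not prove a recent origin.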